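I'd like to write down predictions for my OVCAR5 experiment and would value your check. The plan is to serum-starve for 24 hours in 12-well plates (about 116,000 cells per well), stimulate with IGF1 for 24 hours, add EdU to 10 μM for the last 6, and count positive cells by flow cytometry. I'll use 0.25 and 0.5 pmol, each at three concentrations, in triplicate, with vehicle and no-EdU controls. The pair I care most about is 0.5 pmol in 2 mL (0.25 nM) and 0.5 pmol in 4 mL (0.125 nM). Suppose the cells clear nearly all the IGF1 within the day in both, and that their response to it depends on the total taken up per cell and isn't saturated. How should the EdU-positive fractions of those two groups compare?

The EdU-positive fraction reports cells that synthesised DNA between hours 18 and 24. Both groups receive 0.5 pmol for about 116,000 cells, so near-complete clearance delivers roughly 2.6 million IGF1 molecules per cell in each. Uptake will be slower in 4 mL, but under the stated assumption the total determines the response.

Volume could nevertheless affect DNA synthesis independently of IGF1. Doubling it raises the depth from roughly 5 to 10 mm, lengthening the oxygen diffusion path. At typical consumption rates, this sparse culture would lower oxygen at the cells by only a few tens of micromolar from around 200, far short of limiting proliferation. Nutrients should be ample in both. Extra medium also dilutes secreted growth factors and binding proteins, but a large effect from a twofold dilution over one day is unlikely. Vehicle wells at each volume would expose any baseline shift. EdU is in excess in both, provided each receives 10 μM.

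Equal fractions would also appear if IGF1 did nothing and the cells simply kept cycling through starvation. The vehicle and 0.25 pmol groups distinguish this possibility, since a real, unsaturated response should rise from vehicle to 0.25 pmol to 0.5 pmol.

The prediction is therefore approximately equal EdU-positive fractions for 0.5 pmol in 2 mL and in 4 mL, despite the twofold concentration difference. Both should exceed vehicle and the 0.25 pmol groups. A reproducibly higher response in 2 mL, after volume-matched vehicle subtraction, would suggest that concentration or uptake timing also matters.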